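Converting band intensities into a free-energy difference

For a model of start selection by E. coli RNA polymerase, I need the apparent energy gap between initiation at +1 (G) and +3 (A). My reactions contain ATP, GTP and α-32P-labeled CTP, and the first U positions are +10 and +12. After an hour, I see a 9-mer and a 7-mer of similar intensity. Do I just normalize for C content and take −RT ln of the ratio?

Best answer: You first need to know how much of the 9-mer begins at +1. Leaving out UTP can give a leaky stop, and 12 − 3 equals 10 − 1. Your 9-mer could therefore be largely or entirely +3 RNA, making a large energy gap look like almost none.

Set up an identical reaction with γ-32P ATP as the only tracer, so that only chains starting with A are visible. Skip phosphatase treatment, and use a dead-polymerase control to detect kinase activity. The ratio of 9-mer to 7-mer in this lane is your read-through ratio, r.

Returning to the CTP-labeled data, divide the 7-mer signal by its C count to obtain S. The +3 total is D = S(1 + r). The +1 total is U = (9-mer signal − rSn)/m, where n is the C count of the read-through RNA and m is that of the +1 RNA.

Now use −RT ln(U/D), assuming comparable turnover and negligible passage beyond +12. If U is indistinguishable from zero, give only a lower bound on the gap.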